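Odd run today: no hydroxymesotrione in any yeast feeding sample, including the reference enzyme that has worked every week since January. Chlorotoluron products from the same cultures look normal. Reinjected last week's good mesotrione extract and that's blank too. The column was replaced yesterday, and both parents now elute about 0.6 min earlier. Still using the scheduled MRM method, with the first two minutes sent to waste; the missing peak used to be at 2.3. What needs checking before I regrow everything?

Your peak is almost certainly going to waste, so don't regrow anything. A 0.6 min shift puts it at about 1.7 min, before the valve switches and possibly outside its MRM window too. Last week's extract going blank also points to the method.

Reinject that extract with the divert cut to about 0.5 min and the hydroxymesotrione transitions unscheduled. Change both, since either can hide it.

- If the peak appears near 1.7 min, reset the window and divert, then rerun today's samples. If it sits close to the salt front, lower the starting organic or add a short initial hold to limit suppression. Also check that the new column matches the old in phase and dimensions, and equilibrate with 10 to 20 column volumes.
- If it's absent and mesotrione itself is weak or tailing, suspect metal binding on the new column or wrongly acidified mobile phase, since triketones are sensitive to both. Make fresh eluent and condition with several matrix injections.
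- If it's absent but mesotrione looks normal, refit the old column if you still have it and inject both the old extract and today's reference. Only if both stay blank would I suspect degradation and repeat the reference feeding.

Keep today's extracts cold and dark meanwhile, as they should still give you the data.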